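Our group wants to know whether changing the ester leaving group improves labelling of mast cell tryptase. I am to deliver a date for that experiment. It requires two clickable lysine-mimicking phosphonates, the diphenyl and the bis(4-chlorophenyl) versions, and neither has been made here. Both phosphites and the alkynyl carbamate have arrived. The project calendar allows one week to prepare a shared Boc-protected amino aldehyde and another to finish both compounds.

My date depends on changing the shared intermediate. One Boc lets aminopentanal cyclise, and two leave a condensation yield of 5% or lower. I will schedule 5-azidopentanal instead, made in small, shielded batches without distillation because it may explode. Triphenyl phosphite should give around 60–70% overnight with copper(II) triflate in dichloromethane. The chlorophenyl version is an extrapolation, so I must reserve time to screen catalysts and solvents. Each product then needs about three days with polymer-bound triphenylphosphine in moist THF. I will book the labelling once pilots of both steps deliver intact amines.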